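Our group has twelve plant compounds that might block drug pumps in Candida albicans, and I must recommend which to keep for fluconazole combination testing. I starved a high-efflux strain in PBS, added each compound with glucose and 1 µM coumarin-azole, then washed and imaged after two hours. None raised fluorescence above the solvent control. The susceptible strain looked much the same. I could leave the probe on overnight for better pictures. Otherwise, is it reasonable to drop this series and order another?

Keep the series for now. A successful inhibitor should make your high-efflux strain resemble the susceptible one, and yours is also dark, so even a perfect inhibitor could have been missed. Starvation followed by glucose works for rhodamine 6G, but a coumarin azole may give no visible labeling in PBS whether the pumps are running or idle. The essential change is to load cells while they grow in rich medium.

1. Dilute overnight cultures of both strains 1:50 in YPAD and give them two hours on a shaker at 30 °C.

2. Pipette the probe into those cultures, beginning at 1 µM for two hours. Bring in PBS only to wash and mount. Adjust to the lowest dose giving clear staining of the susceptible strain, usually in an endoplasmic reticulum pattern.

3. Skip the overnight exposure. This probe has antifungal activity and can eventually drive up its own uptake, which you could mistake for pump inhibition. Sample over time, with a less potent enantiomer in parallel if possible, and pick an endpoint before the potent probe pulls away.

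4. Rescreen in YPAD at that dose and time. Include both strains with solvent alone, plus compounds without probe to catch their own fluorescence. Reject runs in which the susceptible strain stays dark.

5. Take mean cell intensity less mean background for every image, and average across separate experiments.

6. Test compounds that restore labeling on PBS-starved, rhodamine-loaded cells. A pump blocker should slow the fading that follows glucose addition.

7. Advance those candidates to fluconazole minimum inhibitory concentration measurements with and without compound, because a brighter cell is not necessarily more susceptible.

A requirement for growth and late membrane permeabilization are likely explanations rather than proven ones, and other probe scaffolds may differ. You can check yours by loading both strains side by side in PBS, PBS with 2% glucose, and YPAD.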